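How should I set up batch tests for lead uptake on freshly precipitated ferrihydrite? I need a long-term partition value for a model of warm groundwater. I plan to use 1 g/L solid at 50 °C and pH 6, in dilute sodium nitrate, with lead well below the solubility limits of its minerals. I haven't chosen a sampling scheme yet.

Best answer: People will warn you about lead precipitating, but your concentration excludes that.

You are, however, asking for a lasting property of a temporary phase. When a sorbent reorganises, some of what it bound at first can be displaced, so a quick measurement needn't be a minimum.

Warm ferrihydrite gradually converts to more crystalline iron oxides with less surface area. An early sample could thus overstate retention, making lead look less mobile than it is.

Copper on the framework ZIF-8 can overshoot, settling 20–25% below its half-hour uptake, probably through weak binding and collapse. Even there reports conflict, so treat release from your solid as a possibility to test. Sample triplicates several times in the first two hours, at 6 and 24 hours, and then over days and weeks, since your mineral changes slowly. Separate promptly, and look for dissolved lead rebounding beyond the scatter. Follow the solid by diffraction too. Take your model's value only once successive concentrations and patterns have stopped changing, and attribute it to the phase then present.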